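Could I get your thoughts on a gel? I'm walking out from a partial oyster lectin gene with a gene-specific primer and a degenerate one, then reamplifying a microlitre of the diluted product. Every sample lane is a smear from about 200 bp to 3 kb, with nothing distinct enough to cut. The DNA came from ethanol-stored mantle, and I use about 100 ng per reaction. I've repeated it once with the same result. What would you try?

My best bet is that you're reamplifying background from the degenerate primer, especially if both rounds use the same gene-specific primer. Run the second round with each primer alone and with both. If the degenerate primer alone gives the same smear, that's your main problem.

1. Add specificity with a nested gene primer 50 to 100 bp nearer the unknown region, with a Tm around 65 to 68°C, and use TAIL-PCR cycling. Try three or four degenerate primers separately. Keep gene primers within one exon, and try two sets because oysters are highly polymorphic.
2. Reduce overamplification by testing 1:100 and 1:1,000 dilutions for 20 to 25 cycles. If bands emerge, you were carrying over too much. If your walking primer is highly degenerate and you reamplify from a tail on it, try a first round of about 20 stringent cycles, then only one to three cool enough for it to bind. This should favour junctions, which need it to prime once rather than twice, though a single-copy gene may still need nesting.
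3. Check the template, since stored mantle can give degraded DNA and inhibitory mucus. Run some on a gel and amplify a known stretch of the lectin from 100 and 10 ng. If only 10 ng works, use less or clean it with CTAB. If it's degraded, re-extract, ideally from adductor muscle.

Cut out bands that shrink by the expected amount with a further nested primer. If you still have only smears, move to adaptor ligation or inverse PCR.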